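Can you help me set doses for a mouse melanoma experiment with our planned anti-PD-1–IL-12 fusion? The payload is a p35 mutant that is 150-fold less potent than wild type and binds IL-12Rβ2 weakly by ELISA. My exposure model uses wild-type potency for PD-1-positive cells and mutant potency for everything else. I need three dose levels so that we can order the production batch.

Hold the order, because your model assumes a rescue that may not occur. This mutant may still bind cells through IL-12Rβ1, in which case PD-1 anchoring probably adds little. Titrate tagged mutant and wild type, without anti-PD-1, on cells carrying both chains, and compare background-subtracted flow staining. If binding persists, provisionally model mutant potency everywhere and seek a p40 variant that binds cells poorly but still signals. Evidence here is limited, so test small batches of targeted and irrelevant-antibody fusions on PD-1-positive and PD-1-negative cells, and base your doses on those EC50s.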